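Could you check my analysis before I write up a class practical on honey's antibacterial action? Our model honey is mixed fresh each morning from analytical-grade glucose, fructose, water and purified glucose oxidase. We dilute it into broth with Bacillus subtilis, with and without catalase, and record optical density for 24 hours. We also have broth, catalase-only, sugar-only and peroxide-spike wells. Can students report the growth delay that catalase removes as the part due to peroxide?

Yes, they can. That subtraction can overstate peroxide in honeys containing methylglyoxal, such as manuka, because catalase can weaken methylglyoxal's inhibition too. Your freshly mixed sugars and enzyme supply no meaningful amount of it, so you need no matched methylglyoxal controls.

Confirm that catalase clears the spike. Have students find when each well reaches 10% of the untreated maximum blank-corrected density, then subtract the time for broth with the same catalase treatment. Using wells that cross within 24 hours, the delay without catalase minus the delay with it is the peroxide contribution.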